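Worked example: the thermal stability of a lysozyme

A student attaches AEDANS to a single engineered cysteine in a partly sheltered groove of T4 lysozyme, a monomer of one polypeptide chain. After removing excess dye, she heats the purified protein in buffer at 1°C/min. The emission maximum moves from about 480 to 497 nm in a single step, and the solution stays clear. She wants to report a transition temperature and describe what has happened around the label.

An environment-sensitive dye reports its immediate surroundings, whichever molecular species happens to carry it. In a noncovalent complex, heating can change that species by releasing the labelled subunit. The free subunit may emit to either side of the bound one, so its spectrum must be measured before a shift is assigned.

This lysozyme is a single chain with no partner to leave. Its starting spectrum already belongs to the free protein, and there is no release to test. The ordinary interpretation applies: the red shift indicates that the dye meets a more polar environment as its groove opens to water. Analyse the melt as usual.

1. Subtract a buffer blank from the spectra, recorded with excitation at 365 nm.
2. Calculate L = I450/I535 at every temperature. The ratio largely cancels changes in overall brightness and falls as the band moves red.
3. Fit straight baselines below and above the step, calling them Lpre and Lpost. These allow for the dye's gradual response to temperature.
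4. Normalize the data as P = (L − Lpre)/(Lpost − Lpre), which runs from zero to one.
5. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Here T0.5 is the transition midpoint and d describes its width. Inspect the residuals for a shoulder that a single step would miss.
6. Cool the sample and scan it again. If the original curve does not return, call the midpoint apparent and compare it only with runs made at the same heating rate.

The student should report the midpoint, width, buffer and heating rate, and describe the event as unfolding that exposes the labelled site. Because one probe can miss changes elsewhere in a molecule, a claim that the entire protein melts in this step would also need calorimetry or circular dichroism.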